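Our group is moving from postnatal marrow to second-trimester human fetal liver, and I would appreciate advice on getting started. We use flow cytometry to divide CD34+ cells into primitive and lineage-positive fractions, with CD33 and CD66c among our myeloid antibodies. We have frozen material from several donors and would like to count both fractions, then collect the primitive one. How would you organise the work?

First find out where those two antibodies bind. Both recognise a broad portion of fetal liver CD34+ cells, potentially the majority, so your marrow scheme could exaggerate myeloid commitment and leave you few primitive cells to collect.

Spend a little material on a panel with every lineage marker detected separately. Include CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if there is room. Use Fc block, with adult blood mononuclear cells alongside for brightness. Take your cutoffs from fetal fluorescence-minus-one controls, even if that puts the dominant peak on the positive side.

Next, gate phenotypic stem cells without any lineage filter. For each donor, divide the number a proposed exclusion would reject by the total in that gate. CD66c and CD33 belong in your dump channel only if almost none would be lost.

Then budget cells around the rarest population you need, counting double negatives directly.

This advice rests on limited staining evidence from 16–22 post-conception weeks. Verify it with your clones, and test sorted cells functionally before claiming commitment or engraftment.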